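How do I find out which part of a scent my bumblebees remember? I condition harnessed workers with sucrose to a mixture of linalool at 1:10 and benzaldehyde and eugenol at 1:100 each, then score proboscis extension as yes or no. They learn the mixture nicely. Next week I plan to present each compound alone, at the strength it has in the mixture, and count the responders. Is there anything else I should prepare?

Best answer: Prepare all three compounds at 1:1000, tenfold below your weakest training concentration. A strong puff can trigger extension even when its memory is faint, so your planned test could make unequally learnt compounds look alike. Putting all three at 1:100 leaves that ceiling in place. With a weaker puff, the best-learnt compound should keep working while the others fall away.

Check in separate workers that each compound can be learnt and discriminated at 1:1000, or you could mistake poor detection for poor memory. Then train at least 30 bees and test every compound unrewarded at 1:1000, 1:100 and 1:10, in that order, shuffling compounds within each level. Between tests, reward the mixture for 0.5–1 second. Analyse the bees that keep responding to it, and report exclusions.

Follow Cochran's Q with nine McNemar comparisons against the mixture at 0.05/9, and give the proportions.

The dilution rests on limited honeybee evidence, so pilot it. Go lower if everything matches the mixture, and try an intermediate level if all responses vanish.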